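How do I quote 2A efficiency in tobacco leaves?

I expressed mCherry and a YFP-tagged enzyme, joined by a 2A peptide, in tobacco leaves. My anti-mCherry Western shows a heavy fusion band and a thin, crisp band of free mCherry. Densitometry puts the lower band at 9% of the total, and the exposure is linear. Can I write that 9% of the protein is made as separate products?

Not yet. Blots can detect free mCherry much more weakly than its fusion, even with linear exposure, so your true figure could exceed half. Probe the same extracts with anti-GFP and calculate the YFP side separately. If possible, blot equimolar free and fused standards, take k as their free/fused signal ratio, and calculate free/(free + k × fused). Confirm without transfer, for example by scanning fluorescence in a gel of unheated extract. This bias has had little testing across setups, so check yours. Meanwhile, write "9% of the signal; actual separation may be much higher."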